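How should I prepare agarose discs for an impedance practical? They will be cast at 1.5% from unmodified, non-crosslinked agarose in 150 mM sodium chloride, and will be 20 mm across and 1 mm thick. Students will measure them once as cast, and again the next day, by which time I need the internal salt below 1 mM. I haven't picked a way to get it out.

Best answer: Clearing a solute from a gel can be harder than its solubility suggests. After agarose is labeled with fluorescein, for example, unbound dye lingers through weeks of soaking, probably held by the polymer, and removing it calls for DMSO dissolution followed by acetone precipitation and soaking. That difficulty requires a solute that the gel holds back.

Yours is sodium chloride, which diffuses through dilute agarose almost as fast as through water. Across a millimetre, it equilibrates in minutes to tens of minutes.

Ordinary soaking is therefore right. Give each disc three 30-minute changes of 50 mL deionised water with gentle rocking. A disc holds only about 0.3 mL, so this takes you far below your target. Leave the discs under water until class.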